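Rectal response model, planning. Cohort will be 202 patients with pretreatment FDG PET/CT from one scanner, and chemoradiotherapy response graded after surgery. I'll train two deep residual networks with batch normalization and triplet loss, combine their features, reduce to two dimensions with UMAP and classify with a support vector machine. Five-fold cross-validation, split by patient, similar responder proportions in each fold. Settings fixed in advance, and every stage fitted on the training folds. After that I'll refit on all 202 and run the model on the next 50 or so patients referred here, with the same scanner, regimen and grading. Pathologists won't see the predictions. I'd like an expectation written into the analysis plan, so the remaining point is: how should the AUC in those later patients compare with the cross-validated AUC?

The main thing that could inflate the cross-validated AUC is information from held-out patients reaching the model. That would be easy with this pipeline: triplet loss uses the response labels, so training the networks on everyone before splitting would produce impressive but spurious separation. Here the split is by patient, and the networks, UMAP and support vector machine are all fitted on training folds only. Settings are fixed, so I'm not selecting the best of many attempts either. The networks may well overfit 160 or so patients, but that would show up as poorer held-out performance and is already counted in the estimate.

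The later patients come from the same referral stream, with the same scanner, regimen and grading, and the pathologists are blinded. I have no particular reason to expect a shift in the images or outcomes. A somewhat different responder proportion would affect precision without by itself changing the expected AUC.

The final model trains on 202 patients against about 162 per fold. That may help slightly, though probably by less than the variation between training runs.

Sampling error will dominate the comparison. Assuming 10 to 20 responders among 50 patients and an AUC near 0.8, the standard error is roughly 0.07 to 0.09, giving a 95% interval of about 0.15 either way. The cross-validated figure has its own standard error, roughly 0.04. A gap of 0.05 to 0.10 in either direction would therefore be unremarkable, and I'll report both estimates with intervals.

Expectation for the analysis plan: the AUC in the later patients should be about the same as the cross-validated AUC, with no systematic drop. It will more likely than not fall within roughly 0.1 of that value, and could be higher or lower.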